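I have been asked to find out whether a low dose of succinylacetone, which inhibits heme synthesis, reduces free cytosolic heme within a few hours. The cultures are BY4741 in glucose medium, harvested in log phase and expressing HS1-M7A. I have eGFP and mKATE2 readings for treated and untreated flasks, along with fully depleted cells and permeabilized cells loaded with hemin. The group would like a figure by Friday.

How full this sensor starts depends on the strain's HAP1 allele. With functional Hap1, as in W303, free heme is low enough that M7A usually sits nearly empty, and I would need HS1 to see a drop. But these cells are BY4741, which carries the defective S288C allele. M7A should start roughly a quarter to a little over half full, while HS1 would be saturated. So M7A is right, and I'll proceed normally. I'll calculate (R − R_empty)/(R_full − R_empty) from the green/red ratios and my two controls, then compare treated with untreated flasks.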